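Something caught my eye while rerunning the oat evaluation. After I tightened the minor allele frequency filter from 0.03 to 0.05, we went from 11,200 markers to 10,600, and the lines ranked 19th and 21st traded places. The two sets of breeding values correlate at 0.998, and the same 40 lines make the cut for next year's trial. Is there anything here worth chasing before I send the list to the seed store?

No, go ahead and send the list. You removed about 5% of the markers, all with rare alleles, so tiny shifts in the breeding values are expected, and lines that were nearly tied can easily swap places. With a correlation of 0.998 and the same 40 lines selected, your decision holds under either filter. Just record which threshold you used for the final run so that it can be reproduced.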